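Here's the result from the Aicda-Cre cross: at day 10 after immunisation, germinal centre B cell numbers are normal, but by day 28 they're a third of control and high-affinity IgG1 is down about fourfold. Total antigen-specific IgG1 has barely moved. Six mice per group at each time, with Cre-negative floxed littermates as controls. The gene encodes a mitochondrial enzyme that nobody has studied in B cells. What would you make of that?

My best reading is that the enzyme is needed to sustain germinal centres and affinity maturation. Total IgG1 can hold up because much of it comes from early plasma cells. The affinity loss could simply follow from germinal centre shrinkage, so you haven't yet shown a selection defect.

First, repeat with Aicda-Cre-positive controls lacking the floxed alleles. The common knock-in disrupts one Aicda copy, which can reduce hypermutation, although that tends to enlarge germinal centres.

I would then consider three explanations:

1. Selected cells cannot fuel repeated expansion, which is my favourite given their reliance on oxidative phosphorylation. At days 14 and 21, combine a one-hour EdU pulse with active caspase-3 and CXCR4/CD86 staining to separate poor division from death in each zone.
2. The requirement is general, but protein loss is slow, making day 10 misleadingly normal. Measure deletion and protein in sorted cells at days 10 and 28, which also reveals whether undeleted escapees take over.
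3. Selection itself is impaired. If the antigen is NP, sequence VH186.2. Normal mutation loads with fewer W33L substitutions support this, while fewer mutations suggest fewer divisions or less AID.

If the phenotype holds, make 50:50 mixed marrow chimeras to test competitive fitness, and measure respiration and the enzyme's metabolites. Save bone marrow at day 28 for ELISpots, since high-affinity plasma cells should also fall.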